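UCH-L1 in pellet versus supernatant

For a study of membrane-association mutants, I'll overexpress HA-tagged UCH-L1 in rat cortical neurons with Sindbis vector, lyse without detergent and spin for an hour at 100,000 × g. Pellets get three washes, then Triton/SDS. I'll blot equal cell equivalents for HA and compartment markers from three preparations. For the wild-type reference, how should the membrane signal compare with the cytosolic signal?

Detergent-free lysis followed by an hour at 100,000 × g leaves soluble protein in the supernatant and pellets membranes with whatever is bound to them. Three washes remove most residual cytosol, and loading equal cell equivalents lets the bands report each pool's share directly. UCH-L1 is a compact, soluble enzyme with no transmembrane segment, although a minority associates with membranes in neurons.

The tag or overexpression could shift that split, but reversing it would take extensive misfolding and aggregation, which is unlikely for the wild-type protein carrying a nine-residue tag. Neurons already contain abundant UCH-L1, and any saturation of binding sites would only favour the cytosol further. Your mutants will also share the same tag and vector.

Expect a strong cytosolic HA band and a clearly weaker but detectable membrane band. As a rough estimate, the pellet should hold a fifth to a third of the total. Calculate pellet/(pellet + supernatant) for each preparation and use that wild-type value as the reference for the mutants.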